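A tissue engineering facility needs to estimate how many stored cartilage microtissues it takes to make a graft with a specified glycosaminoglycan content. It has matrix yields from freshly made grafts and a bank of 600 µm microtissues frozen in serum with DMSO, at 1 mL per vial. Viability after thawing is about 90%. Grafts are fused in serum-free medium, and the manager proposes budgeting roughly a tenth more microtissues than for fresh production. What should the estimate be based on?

Direct serum-free dilution can kill surface cells, presumably through oncotic shock. At uniform density, a dead shell of thickness t on radius R leaves viability (1 − t/R)³. Here, 10 µm gives 90%. Since surfaces become joints, every joint could remain glycosaminoglycan-poor, however many microtissues are added.

Protection therefore means removing DMSO before protein. Wash each thawed vial in 10 mL of warm 90% serum medium, soak for five minutes each in 50% and 10%, then wash serum-free. Evidence is limited, so budget from pilot grafts prepared this way and checked against fresh ones.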